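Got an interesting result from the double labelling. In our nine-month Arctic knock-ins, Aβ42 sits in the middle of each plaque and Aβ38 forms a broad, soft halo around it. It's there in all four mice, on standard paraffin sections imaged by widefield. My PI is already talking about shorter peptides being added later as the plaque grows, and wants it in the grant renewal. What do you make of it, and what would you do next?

First check the fixative, because the halo may be an artefact. In Arctic knock-ins, paraformaldehyde (PFA) followed by formic acid can give hazy Aβ38 around an Aβ42 core, whereas Bouin's or Davidson's fluid gives solid plaques. Buffered formalin probably behaves like PFA. Weakly fixed Aβ may spread during retrieval, though the mechanism is uncertain, and citrate retrieval does not cure it. All four mice would share the artefact.

In a few mice, perfuse with PBS and fix one hemisphere in PFA and the other in Bouin's or Davidson's for a day. Process both together, give four minutes of 98% formic acid, double-label and image identically. If the halo goes with the change of fixative, do not interpret it as plaque growth.

Widefield blur can also create a soft halo. Take unsaturated confocal stacks, compare radial intensity profiles, then swap the fluorophores. A real halo should follow the antibody. Aβ38 could also be masked in the dense core, so try a formic acid series with a pan-Aβ reference.

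Next, stain for each peptide alone on adjacent sections to exclude competition and bleed-through, and omit each primary in turn to check the secondaries. Test both antibodies on dot blots of Aβ38, Aβ40 and Aβ42, ideally the Arctic versions.

Later addition is plausible, but one age cannot show order. If the halo holds, stain brains at roughly three, six and nine months together. Early plaques containing only Aβ42 would support the model, provided you avoid PFA, which can hide Aβ38. Isotope pulse-chase labelling would test timing directly.

Compare fixatives before the renewal if possible. Otherwise write, "Aβ38 immunoreactivity surrounds Aβ42-rich cores in all four mice. We will test whether this depends on fixation before investigating sequential deposition."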